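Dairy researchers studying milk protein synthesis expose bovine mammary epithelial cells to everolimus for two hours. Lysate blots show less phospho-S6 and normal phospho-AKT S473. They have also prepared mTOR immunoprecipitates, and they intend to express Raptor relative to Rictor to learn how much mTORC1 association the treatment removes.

Rictor is an unsafe denominator. Brief everolimus exposure can reduce recovery of both partners while sparing phospho-AKT, because phosphorylation reflects kinases, phosphatases and feedback, whereas precipitation requires contacts that survive extraction. If both partners fall equally, their ratio hides the effect entirely.

Instead, divide each partner by precipitated mTOR, then divide the treated ratio by the vehicle ratio, using at least four matched replicates. Describe any decline as reduced recoverable association. The evidence comes mainly from mouse fibroblasts lysed in digitonin, so let these measurements establish whether mammary cells behave likewise.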